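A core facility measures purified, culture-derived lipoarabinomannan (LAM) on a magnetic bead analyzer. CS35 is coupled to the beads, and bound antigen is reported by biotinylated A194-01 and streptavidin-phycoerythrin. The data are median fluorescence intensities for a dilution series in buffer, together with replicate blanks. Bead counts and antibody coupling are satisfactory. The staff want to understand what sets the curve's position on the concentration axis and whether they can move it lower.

A LAM molecule contributes fluorescence only when a bead captures it and a detector also binds. Both events need accessible arabinan termini.

Let C be the LAM concentration, n the termini per molecule and f the accessible fraction. As a rough model at low occupancy, capture scales with nfC, and labeling per captured molecule scales with nf. Signal above background therefore scales with (nf)²C, so inaccessible termini cost signal twice.

In native LAM, something like a third or more of termini carry succinate within the epitope. This and other esters probably lower f, which a brighter label cannot repair. Mild base cleaves esters while preserving glycosidic bonds, so it should raise f. It also removes the anchor's fatty acids. That harms passive adsorption to plastic, but these beads hold LAM by its carbohydrate.

The model gives only the direction of change. In a plate sandwich with this pair, expect saturation at about eight- to tenfold less antigen. Masking is an inference, dispersal of aggregates may contribute, and the gain on beads needs measuring:

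1. Divide the stock in two.
2. Add an equal volume of 0.5 N NaOH to one portion, giving 0.25 N.
3. Incubate at 37 °C, withdrawing aliquots at 30, 60 and 120 minutes.
4. Neutralize each with equimolar acid and desalt.
5. Process the control identically using premixed acid and base.
6. Match concentrations by recovered carbohydrate.
7. Run twofold dilutions on one bead lot, continuing treated samples four steps lower and covering baseline and plateau.
8. Fit the curves and calculate gain = EC50(control)/EC50(treated). Adopt the shortest treatment giving the full shift.
9. Find each detection limit separately at the blank mean plus three standard deviations.

If nothing shifts, recheck recovery and, material permitting, look for loss of the succinate proton NMR signals near 2.4–2.6 ppm. A gain in buffer does not establish one in urine or serum.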